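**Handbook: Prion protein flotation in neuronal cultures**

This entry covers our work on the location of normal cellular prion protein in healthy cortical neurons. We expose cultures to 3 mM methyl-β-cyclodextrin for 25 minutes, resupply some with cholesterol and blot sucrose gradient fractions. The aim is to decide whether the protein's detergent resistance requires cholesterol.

Verify every treatment across lipid classes. Cyclodextrin can remove other lipids while bulk cholesterol looks untouched, and add-back may rescue regardless. Other groups' results vary, so check our neurons directly.

1. Plate parallel vehicle, treated, add-back and time-matched recovery dishes for at least three independent experiments, to separate rescue from spontaneous recovery.
2. Wash, homogenize, remove nuclei and pellet membranes (100,000 × g, one hour). Omit detergent, which would itself extract lipids.
3. Assay protein and cholesterol. Blot total target and flotillin to detect protein loss.
4. **Quantify phosphatidylcholine and sphingolipids in chloroform-methanol extracts from every condition.** Use thin-layer chromatography with standards and linear-range densitometry. This reveals what the cholesterol assay misses.
5. Compute 1 − treated/vehicle per milligram of protein, because percentages distort losses.
6. Score buoyant/total signal for both proteins even when cholesterol is level, since displacement can still occur.
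7. Favor cholesterol loss only when nothing else falls and add-back normalizes cholesterol and flotation. Otherwise, record "cyclodextrin-sensitive, reversed by cholesterol loading," because compensation remains possible.
8. Confirm by reducing cholesterol synthesis, which avoids extraction.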